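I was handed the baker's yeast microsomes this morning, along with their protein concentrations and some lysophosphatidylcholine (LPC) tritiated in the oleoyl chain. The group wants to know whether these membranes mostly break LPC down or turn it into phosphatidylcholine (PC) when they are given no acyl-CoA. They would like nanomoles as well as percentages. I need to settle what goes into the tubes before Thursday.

My instinct is to add plenty, but that could push the products towards fatty acid. I'll first measure the resident LPC per tube, E, using TLC and quantitative gas chromatography, and make my addition, A, about the same. The warning rests on scant safflower evidence, so I'll check yeast from half to five times E. New PC may move on into diacylglycerol, so I'll count that band as probable transacylation product too. Resident LPC also dilutes my tracer, which means my nanomoles must come from stock specific activity multiplied by A/(A + E).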